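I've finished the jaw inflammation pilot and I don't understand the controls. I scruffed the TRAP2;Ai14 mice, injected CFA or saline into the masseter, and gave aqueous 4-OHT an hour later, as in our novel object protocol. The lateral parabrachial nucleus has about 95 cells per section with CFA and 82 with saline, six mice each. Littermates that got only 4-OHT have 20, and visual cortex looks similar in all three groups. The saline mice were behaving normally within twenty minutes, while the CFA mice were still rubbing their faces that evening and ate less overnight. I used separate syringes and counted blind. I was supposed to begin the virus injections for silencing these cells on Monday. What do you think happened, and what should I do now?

You most likely tagged the scruff and needle stick. The lateral parabrachial nucleus responds strongly to brief pain and restraint, and the CreER they induce lingers. Aqueous 4-OHT an hour later catches that burst in both groups, then clears before much of the inflammation develops. The low 4-OHT-only counts and flat visual cortex argue against leak or a dosing difference. CFA may also recruit different cells from saline, which counts alone can't show.

I'd separate the injection from the tagging, so the needle response fades while the CFA response persists. Two hours can still be too soon. Five is a reasonable start for formalin in the central amygdala, but your nucleus may differ and CFA builds more slowly, so pilot your usual 4-OHT dose at both 5 and 24 hours. Brief isoflurane for the masseter injection is fine with the longer delay, but avoid it on the tagging day, since anesthesia itself induces Fos. Habituate the mice to handling and IP injections for several days, and leave them undisturbed in their home cages afterward.

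The quickest check is Fos staining at those times, with three or four mice per group at each, but confirm with tagging, including a 4-OHT-only group. Choose the delay that best separates CFA from saline, even if it labels fewer cells. Include pair-fed saline controls, since feeding state also affects this nucleus. If spontaneous activity is too weak, try 4-OHT in oil for a longer window and recheck the delay, or apply gentle jaw pressure to both groups during tagging.

Monday's surgeries can go ahead if your dates are flexible, because the virus needs about three weeks before tagging anyway. Just hold the 4-OHT until the repeat pilot shows saline counts near baseline and CFA clearly above them.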